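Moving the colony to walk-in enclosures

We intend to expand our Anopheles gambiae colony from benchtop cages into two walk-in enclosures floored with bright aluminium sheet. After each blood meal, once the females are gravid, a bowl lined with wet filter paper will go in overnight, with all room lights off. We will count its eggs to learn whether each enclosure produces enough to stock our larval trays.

In enclosures like these, females offered an unlit bowl often leave eggs on the floor, so a productive colony can look poor.

1. Clean the floor before each of two ordinary dark collections, and search it in the morning. This shows how much the bowl misses. If floor eggs are scarce, keep the existing routine.
2. If they are plentiful, aim a dim lamp at the bowl for the whole dark period. Try the lowest setting that makes the bowl visible, which may need adjusting. A lit bowl serves for routine collection, but do not count on any particular gain.
3. Alternate lit and dark collection nights, cleaning the floor beforehand and keeping the bowl in one spot. This stops old eggs and bowl position from confusing the comparison.
4. Count both places each morning, and divide bowl eggs by bowl plus floor eggs. Using the share allows for nights of heavier or lighter laying.
5. If the lamp raises that share, use it at every collection in both enclosures.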